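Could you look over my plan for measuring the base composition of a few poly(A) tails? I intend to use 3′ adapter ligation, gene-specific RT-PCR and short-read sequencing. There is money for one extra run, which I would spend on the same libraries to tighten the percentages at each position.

Spend it on ribodepleted RNA-seq from the same stage, unless such data already exist. Rerunning a library repeats its biases, and your workflow probably overcounts tail-start uridine in sea anemone c-mos and cyclin, so check your targets too.

In both datasets, find reads crossing the genome-checked UTR boundary. Divide each position's non-A counts by the tails reaching it, aiming for at least a few dozen reads per transcript. Where position and frequency agree, interpret the feature. Where they conflict, report both values and build no mechanism on them.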